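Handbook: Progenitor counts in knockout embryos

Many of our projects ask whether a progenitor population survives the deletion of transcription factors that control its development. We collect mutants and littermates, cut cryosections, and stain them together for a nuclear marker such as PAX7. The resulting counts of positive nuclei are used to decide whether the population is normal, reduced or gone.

1. Optimize staining on mutant tissue. Mutant cells may make less marker and stay invisible under conditions that suit littermates.
2. For weak PAX7, try acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. This can reveal cells that citrate and Triton miss.
3. Compare citrate, acetone and both, including no-primary controls, because evidence for acetone is limited. Use the best treatment on both genotypes.
4. Before accepting zero, detect these cells in mutants at another site or age, since bright littermates only demonstrate detection of normal levels.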